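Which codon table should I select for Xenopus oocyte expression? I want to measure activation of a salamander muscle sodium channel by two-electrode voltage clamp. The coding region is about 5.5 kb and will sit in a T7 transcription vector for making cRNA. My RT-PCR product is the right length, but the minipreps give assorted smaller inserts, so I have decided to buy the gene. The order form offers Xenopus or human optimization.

A protein can be encoded by many DNA sequences, and those sequences can differ greatly in how well they survive in E. coli. Your transcription template must pass through bacteria, and either menu option could leave it unstable. Optimizers aim for expression and may keep or introduce repeats and cryptic bacterial promoters.

I would instead design the DNA to be as unlike the native gene as possible while keeping the protein identical.

1. Sequence the RT-PCR product directly. Your minipreps cannot serve as a reference.
2. At every position, select the synonymous codon with the most mismatches to the native one. This is the central step. If another version has already failed, settle ties by moving away from it.
3. Edit out new repeats, promoter-like motifs, extremes of GC content and clusters of rare codons.
4. Score each candidate as bases matching the native gene divided by coding length. Take the lowest practical score, since no safe cutoff is known, and check the translation.
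5. Order that exact sequence with automatic optimization disabled.

Should you already own an optimized copy, screen extra colonies at 30 °C in a strain made for unstable DNA while you work on the design. This costs little, but abandon that copy if independent clones keep rearranging.

Digest and completely sequence every template preparation, and check that the plasmid is still whole after regrowth. Then compare cRNA-injected oocytes with water-injected ones. An intact gene can express poorly, so weak currents alone do not demonstrate a deletion.

This approach has stabilized poison frog NaV1.4 where ordinary optimization did not, but the evidence covers only two related genes in one vector, and the mechanism is unproven. Your regrowth check will show whether it carries over. Avoid it if your question concerns native codon usage or RNA regulation.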